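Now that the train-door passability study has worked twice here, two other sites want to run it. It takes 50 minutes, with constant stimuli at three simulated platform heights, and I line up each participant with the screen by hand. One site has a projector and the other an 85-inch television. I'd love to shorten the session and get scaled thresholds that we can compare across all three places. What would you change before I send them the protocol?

I'd standardise the viewing geometry first, since otherwise display differences will look like site differences. Have the script take each screen's measured size, viewing distance and the participant's eye height, and render the door at true scale. An 85-inch television is only about 188 by 106 cm, so check that your scene fits and match the field of view everywhere. Replace hand alignment with floor marks and an on-screen eye level marker shown only during setup, and have each site measure a 50 cm test bar horizontally and vertically.

To shorten the session, use an adaptive method such as QUEST+, with about 40 trials per platform height and a few easy catch trials. Simulate it using your existing data, and keep the width limits generous. If you need good slope estimates, keep constant stimuli but centre fewer widths on each person's rough threshold.

Express thresholds as critical width divided by shoulder width, measured the same way everywhere, and save raw widths and eye heights too. Include site in the analysis, remembering that it is confounded with display.

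Perceived eye level can lie away from the vanishing point and rise with the platform. For eye height scaling, finish by having everyone set a line to their perceived eye level six times per scene, alternating top and bottom starts. Multiply its mean on-screen height above the door base by simulated door distance over screen distance. Report critical width divided by this and by geometric eye height, since neither ratio is sure to stay constant.

Before sending the protocol, run six to eight people through both versions to check that thresholds agree. Then ship one fixed software version with verbatim instructions and a setup video, and inspect two or three pilot datasets from each site before they recruit.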